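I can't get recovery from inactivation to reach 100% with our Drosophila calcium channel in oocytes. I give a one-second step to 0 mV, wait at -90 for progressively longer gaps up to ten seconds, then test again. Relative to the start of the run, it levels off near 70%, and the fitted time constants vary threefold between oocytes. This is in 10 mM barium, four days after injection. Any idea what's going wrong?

My best bet is that you're losing current over the run, through rundown or accumulating slow inactivation, and normalizing to the start makes that look like failed recovery. With ascending gaps, the longest ones come when the loss is greatest, which lowers the plateau and distorts the time constants differently in each oocyte.

First, reanalyze what you have by dividing each test peak by the conditioning peak in the same sweep, and plot the conditioning peaks against time. If they fall to about 70%, you've found it. Then rest an oocyte at -90 mV for three to five minutes after a run. Current that returns was slowly inactivated, so lengthen the time between sweeps. Current that stays lost suggests rundown, so wait for a stable baseline and shorten the run.

If the conditioning peaks are steady, ten seconds is probably too short for a slow recovery component. Add gaps of 30 and 60 seconds, and check whether a 100 to 200 ms conditioning step allows fuller recovery.

The other candidate is the oocyte's calcium-activated chloride current, which barium reduces but doesn't abolish. Suspect it if you see slow tails or the biggest currents behave worst. Use a chloride-free methanesulfonate bath with agar bridges, and if needed inject about 50 nl of 50 mM BAPTA, buffered to pH 7.4, 30 to 60 minutes beforehand.

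For the next run, I'd allow 60 seconds between sweeps, shuffle the gaps, and use a 20 to 50 ms test pulse. Choose oocytes with roughly 0.5 to 2 µA for good clamp, recording a day earlier if necessary. Calculate recovery as (test peak minus end-of-conditioning current) divided by (conditioning peak minus that same current), and try two exponentials, since fitting one to a two-component process gives erratic time constants. If the slow component remains poorly defined, report the fast one and the fraction recovered at ten seconds.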